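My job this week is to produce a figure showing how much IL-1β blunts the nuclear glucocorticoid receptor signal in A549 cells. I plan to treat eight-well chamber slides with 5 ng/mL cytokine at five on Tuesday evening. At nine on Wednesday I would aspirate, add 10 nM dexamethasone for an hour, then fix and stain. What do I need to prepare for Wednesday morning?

I should make Wednesday's dexamethasone medium with 5 ng/mL IL-1β in it for the pretreated wells. Inhibition only shows clearly when the cytokine is there both overnight and during the steroid hour. Switching to steroid alone would give no clear drop, and I'd mistake an active cytokine for an inactive one.

Steroid-only, vehicle and cytokine-only wells get matching medium changes. I'll plot 100 × nuclear intensity / steroid-only nuclear intensity, expecting about 70, a figure that applies only to uninterrupted exposure. I'm setting aside a second cytokine aliquot for the morning.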